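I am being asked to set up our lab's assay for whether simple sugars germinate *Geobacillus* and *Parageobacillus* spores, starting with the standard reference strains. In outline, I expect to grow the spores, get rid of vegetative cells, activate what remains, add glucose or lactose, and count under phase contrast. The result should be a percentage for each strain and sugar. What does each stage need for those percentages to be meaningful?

The biggest decision is hidden in my outline, where cleaning and activation appear as separate stages. The obvious choices would be ethanol for one and heat for the other. But ethanol itself activates these spores, and heating them afterwards takes away essentially all germination in glucose or lactose. I would get a table of negatives from strains that respond after either treatment alone. Perhaps ethanol leaves the inner membrane or germination proteins vulnerable to heat, but I do not need the mechanism to choose one activation.

First comes the crop, which needs liquid TYE, 55 °C, 250 rpm and four days. I should hold to that, because ethanol-purified *Geobacillus* responds less well to sugars when harvested after one or two days or sporulated at 50 or 60 °C. A seven-day harvest hurts only its lactose response. I will pellet at 3345 × g for 20 min at 4 °C.

Then the path forks. The ethanol version is one wash in water, 1 h at 25 °C in 50% ethanol, and four washes in water, with no Tween because it makes that activation unreliable. The heat version is four washes in water, 30 min at 100 °C, and 15 min on ice. They perform about equally, and neither always gets every spore to germinate, so some remaining bright spores are no reason to add the second treatment.

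For the assay, I need spores at OD600 0.4–0.6 in 25 mM HEPES, pH 7.4, plus 100 mM of the chosen sugar, held for 4 h at 55 °C. I will inspect 100–150 spores from each of three preparations and calculate 100 × (dark + grey)/total.

Since I want ethanol to deal with the vegetative cells anyway, that version becomes our standard. I will start three cultures per strain and label the finished stocks "Already activated with ethanol. Do not heat-shock."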